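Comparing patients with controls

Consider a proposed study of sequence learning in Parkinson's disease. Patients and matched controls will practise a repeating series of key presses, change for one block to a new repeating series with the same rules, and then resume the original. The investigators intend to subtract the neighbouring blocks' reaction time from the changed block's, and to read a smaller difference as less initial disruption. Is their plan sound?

Keep that score, but also plot each group's median correct reaction time by repetition. In young adults, anticipatory gaze can start adjusting within two or three repetitions of either change. That timing cannot be assumed in patients, but any recovery within a block makes its average understate the initial cost, so faster adaptation could resemble less disruption.

If early trials are meaningfully slower, try the first two changed repetitions minus the last training block's first two, and omit still-recovering return repetitions from baselines. This scoring is unvalidated, so report both versions and say whether the group comparison changes.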